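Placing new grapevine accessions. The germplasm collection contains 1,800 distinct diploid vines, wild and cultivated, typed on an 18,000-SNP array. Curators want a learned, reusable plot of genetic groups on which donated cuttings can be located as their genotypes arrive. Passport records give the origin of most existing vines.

1. Build contrastive training pairs chiefly by changing alleles. Blanking calls alone preserves true genotypes, yet can give about fourfold more classification errors, and extra blanking is no cure.
2. Give every copy of a vine fresh, independent change and blanking probabilities, uniform on 0–0.99, since biological realism is unnecessary.
3. Change selected calls by one allele (0→1, 2→1, 1→0 or 2 evenly), leaving them unflagged so that no marker can be trusted exactly. Then blank, and one-hot encode with missing as a fourth state.
4. Have a small convolutional encoder output three-dimensional unit vectors, which an equal-area projection can display.
5. For copies a and p and another vine n, subtract (a+p+2n)/4 and scale by the longest resulting vector. Minimize log(1 + Σₙ[exp(a·n − a·p) − exp(−2)]) to bring copies together.
6. Compare with blanking alone over several seeds, scoring withheld vines by three nearest training neighbors. The benefit is poorly established for subtle structure, so inspect cultivated groups separately.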